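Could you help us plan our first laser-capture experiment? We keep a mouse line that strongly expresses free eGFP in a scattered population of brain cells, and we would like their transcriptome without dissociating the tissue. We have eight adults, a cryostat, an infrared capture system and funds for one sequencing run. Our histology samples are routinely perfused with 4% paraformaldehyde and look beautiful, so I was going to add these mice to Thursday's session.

A rushed run on Thursday's tissue would give you lovely cells but scant, damaged RNA, and poorly recovered transcripts could look unexpressed. Simply freezing the brains usually leaves little fluorescence. Use sucrose with no aldehyde, which keeps bright cells identifiable through dehydration.

1. Deliver 20 ml of phosphate-buffered saline (PBS) through the heart, then 20 ml of PBS containing 20% sucrose.
2. Chill the brain overnight in PBS containing 30% sucrose before freezing it in isopentane at −40 °C. Keep it at −80 °C.
3. Dip frozen 8-µm sections in 70%, 95%, 100% and 100% ethanol for a minute each, then twice in xylene for five minutes.
4. Dry for at least an hour under vacuum, and collect cells within the next three hours.
5. Gather roughly 400 per sample for column extraction and ultra-low-input poly(A) libraries.

Start with one mouse, because this is established only for CX3CR1-eGFP. If cells show after drying and the residual tissue gives an RNA integrity number above 8, process the other seven.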